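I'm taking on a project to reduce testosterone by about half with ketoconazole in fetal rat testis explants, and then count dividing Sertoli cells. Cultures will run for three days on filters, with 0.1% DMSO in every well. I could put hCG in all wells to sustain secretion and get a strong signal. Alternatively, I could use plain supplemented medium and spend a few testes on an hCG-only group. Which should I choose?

Solvent effects come to mind first, but DMSO is equal throughout, so it can't account for a difference between groups.

The first option, though, boosts the same output that I'm trying to halve. A deliberately partial block leaves working enzyme, and more drive through that enzyme may cancel the intended shortage. With hCG everywhere, treated testes could have ample testosterone, and I might wrongly decide that Sertoli proliferation is indifferent to it.

In human fetal explants, hCG can mask the response to 1 µM ketoconazole, probably by such compensation, and basal secretion is enough to work with. Results vary from lab to lab, however, and for rats I have only grounds for suspicion.

I'll take the second option, with no gonadotropin in the base medium and hCG as a separate stimulation arm. Before committing many litters, I'll compare vehicle and ketoconazole with and without hCG, balancing littermates across the groups. Testosterone in the pooled medium should tell me whether masking occurs here, and I'll start counting cells only when the hCG-free cultures show the intended reduction.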